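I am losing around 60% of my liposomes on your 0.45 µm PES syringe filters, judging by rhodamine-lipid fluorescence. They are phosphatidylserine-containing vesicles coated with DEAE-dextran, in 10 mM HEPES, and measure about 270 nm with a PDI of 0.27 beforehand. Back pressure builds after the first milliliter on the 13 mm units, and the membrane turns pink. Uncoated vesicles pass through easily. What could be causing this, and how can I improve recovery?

Most likely, the coated vesicles include clusters that plug the pores. At 270 nm and a PDI of 0.27, part of the distribution probably exceeds 450 nm, and once that material lodges, it traps smaller vesicles too. Adsorption may add to the loss, because PES usually carries a slight negative charge that attracts DEAE-dextran, but the rising pressure points mainly to plugging.

To tell them apart, spin 1 mL at about 2,000 × g for five minutes and filter the supernatant, measuring fluorescence at each step in detergent-solubilized samples. A pink pellet followed by easy filtration indicates clusters. If the loss persists, pretreat a fresh filter with 2 mL of 0.1% DEAE-dextran and rinse with 5 to 10 mL of buffer. Better recovery then indicates adsorption.

Clusters are best prevented during coating, since too little polymer bridges neighboring vesicles. Extrude the bare vesicles to 100 to 150 nm, dilute to about 0.5 to 1 mM lipid, and add them to an equal volume of rapidly stirred DEAE-dextran. If you normally drip them in, compare one quick injection, since vesicles coated early turn positive and may bind the bare ones arriving later. Screen roughly 0.1 to 2 mg of polymer per mg of lipid, choosing the lowest ratio at which size is minimal and zeta has reached a positive plateau. Aim for a PDI below 0.2, and try a lower molecular weight polymer if clusters remain.

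For adsorption, keep the pretreatment or compare cellulose acetate and hydrophilic PVDF on small aliquots. A 25 mm unit will delay plugging, though it adds binding area and holds more liquid, so chase the sample with 1 mL of buffer. Change filters when resistance rises, as forcing them can cause cargo leakage.

If you only need to remove debris, the brief spin or a 0.8 to 1.2 µm filter may be enough. If you need sterility, 0.45 µm will not ensure it. Pass the bare vesicles and polymer separately through 0.22 µm filters and coat aseptically, which avoids filtering the coated product altogether.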